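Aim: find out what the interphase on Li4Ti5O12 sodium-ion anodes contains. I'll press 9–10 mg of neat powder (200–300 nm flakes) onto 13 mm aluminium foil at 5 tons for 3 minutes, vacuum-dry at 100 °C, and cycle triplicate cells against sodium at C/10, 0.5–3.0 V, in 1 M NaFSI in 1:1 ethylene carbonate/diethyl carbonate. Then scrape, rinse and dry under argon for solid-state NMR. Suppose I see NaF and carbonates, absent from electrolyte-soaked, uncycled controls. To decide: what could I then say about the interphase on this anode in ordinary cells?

I could say that cycling in this electrolyte forms an interphase containing NaF and carbonates on Li4Ti5O12, and that ordinary electrodes cycled against sodium over the same window very likely carry them too. The NaF points to FSI breakdown and the carbonates to solvent breakdown, while the soaked controls exclude simple contact or handling as the source.

Could omitting carbon and binder make the contact too poor for this to be representative? The layer is only roughly 30 µm thick, firmly pressed, and carries about 0.13 mA/cm² at C/10. The titanate also becomes much more conductive once insertion generates Ti(III). Any remaining polarisation would mainly reduce capacity and the amount of interphase, and would not create new products, since the surface, electrolyte and voltage limits are the same.

I'll keep the neat electrodes, which also spare the spectra any binder fluorine or additive carbon. I'll report both species as interphase components, without assuming that their amounts or proportions are identical in a composite electrode.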